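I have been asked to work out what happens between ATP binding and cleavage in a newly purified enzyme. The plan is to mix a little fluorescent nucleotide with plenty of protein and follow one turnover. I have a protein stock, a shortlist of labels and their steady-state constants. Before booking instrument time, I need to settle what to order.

I should think about where the label ends up. It finishes as diphosphate, and if that comes off the protein, its enhancement goes too. With quick cleavage and release, this dimming keeps time with any slow rearrangement before them. I could record a flat line over a real step, and neither brightness nor Km would warn me.

My order therefore needs the diphosphates. For each, I will plot the observed binding rate against concentration, take kon from the slope, and check the intercept, koff, by an unlabeled ADP chase. The ratio koff/kon gives Kd, and [E]/([E] + Kd) estimates how much stays bound. I want Kd well under my mixed enzyme concentration, with a triphosphate that is cleaved and binds several times faster than the next step. Enzyme will be as concentrated as practical, at least fivefold over nucleotide.

I also need matching labeled ATPγS, because a rearrangement that limits cleavage shares its rate. If the slow phase survives while hydrolysis is demonstrably negligible, that favors rearrangement first. If no product holds on, I must model release and leave the question open.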